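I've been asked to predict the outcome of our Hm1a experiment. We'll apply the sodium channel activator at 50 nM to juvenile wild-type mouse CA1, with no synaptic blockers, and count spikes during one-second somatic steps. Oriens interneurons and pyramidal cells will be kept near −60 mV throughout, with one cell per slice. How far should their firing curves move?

A wandering baseline voltage would ordinarily be my first concern, but we're controlling that. What bothers me is that we deliver a sustained push almost directly to the output stage. Any gain added earlier in a pathway can be invisible from there, and a total count may barely register a small change in triggering.

Our somatic current probably misses the dendritic amplification that synaptic input receives. So the curves may not move at all, and we'd be tempted to call responsive cells insensitive.

I'll propose measuring synaptically evoked spikes at the point where half the trials fail, since a few millivolts matter there. For each cell I'll tune Schaffer collateral shocks to yield four to six spikes out of ten at 1 Hz, then retest in Hm1a at that same strength. For this assay, the preparation's known behaviour gives me a prediction. Spike probability should climb by roughly 0.3 in oriens interneurons, and it should climb in pyramidal cells too, despite their intact inhibition.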